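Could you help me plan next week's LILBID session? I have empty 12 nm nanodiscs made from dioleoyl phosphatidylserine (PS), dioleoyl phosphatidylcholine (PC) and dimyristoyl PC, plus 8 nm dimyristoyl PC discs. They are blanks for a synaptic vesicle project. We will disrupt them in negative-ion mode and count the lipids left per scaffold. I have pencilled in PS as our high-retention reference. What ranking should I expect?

Expect your three large discs to come out close together, at around twenty lipids per monomer, and the small discs a few lower. PS will not stand out. Although salt bridges and hydrogen bonds strengthen without water, they bring no extra retention here, and PC stays high even with short saturated chains. For real contrast, add dimyristoyl phosphatidylglycerol, which should keep about half as many.

First, confirm homogeneity by size exclusion, because badly assembled discs can mimic weak binding. Watch for scaffold trimers or tetramers in the spectra too.

Next, start in 50 mM ammonium acetate near pH 7. Increase the laser energy until monomers with resolved adducts appear, and use that setting throughout, including for bare scaffold.

Then measure full widths at half maximum in daltons, subtract the bare width, and divide by the lipid mass. My estimates refer to this measure of spread, so a centroid-based mean may differ.

Finally, compare with the resolved adducts and run replicates before believing gaps of one or two lipids. Absolute counts are poorly established and may shift on your instrument.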